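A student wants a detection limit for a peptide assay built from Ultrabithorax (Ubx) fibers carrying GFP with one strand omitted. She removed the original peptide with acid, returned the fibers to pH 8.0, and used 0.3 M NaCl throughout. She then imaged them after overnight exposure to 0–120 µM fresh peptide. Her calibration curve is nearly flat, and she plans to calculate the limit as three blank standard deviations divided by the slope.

**Would that calculation describe a working sensor?**

Probably not. Negative residues around the vacant pocket appear to bind positive Ubx, so the slope may reflect blocked sites.

**What must precede calibration?**

She should strip and refold new fibers with 1.0–1.25 M NaCl present at both stages to screen the attraction. Using 0.5 M is insufficient, while 1.5 M leaves bright blanks.

**How does she then obtain the limit?**

Because the mechanism is inferred, she first confirms that 120 µM peptide outshines peptide-free controls. She then repeats the dilution series and applies her formula to its low, linear range.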